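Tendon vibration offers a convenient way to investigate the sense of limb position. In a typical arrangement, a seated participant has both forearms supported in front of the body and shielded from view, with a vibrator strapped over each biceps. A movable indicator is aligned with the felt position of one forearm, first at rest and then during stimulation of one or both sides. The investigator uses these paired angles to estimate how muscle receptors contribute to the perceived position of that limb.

It is customary to treat this as a single-limb measurement, but the unjudged limb can still contribute. When the forearms are parallel, stimulating its biceps as well reduces the extension illusion by approximately one fifth (2–3°). A central comparison of spindle signals is the inferred cause.

The chief design decision is therefore where to put the unjudged forearm. Leave it parallel to investigate the interaction, or rotate it about 90° outward at matching elevation to minimise it.

To quantify its contribution, combine each posture with its vibrator on and off, always stimulating the judged arm. Randomise three or more repeats per combination. Precede each baseline with a three-second bilateral flexor contraction at the test angle and 30–50% effort. Obtain the second judgement 30 seconds into vibration (70–80 Hz, about 1 mm). Because the illusion outlasts stimulation, confirm recovery between trials.

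The illusion is the fall in indicated elevation from baseline. A repeated-measures test of the posture-by-vibration interaction shows whether the second vibrator diminishes it more when the limbs align.

Evidence for these magnitudes is limited, and the necessary closeness of alignment is unknown. Any intermediate posture needs its own on–off check.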